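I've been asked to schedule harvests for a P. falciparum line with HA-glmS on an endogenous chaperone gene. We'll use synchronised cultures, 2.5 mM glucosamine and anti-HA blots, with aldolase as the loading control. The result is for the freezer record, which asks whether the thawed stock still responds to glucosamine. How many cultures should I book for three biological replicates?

My only reference will be an edited line, which gives me pause. Editing can move a gene's resting output, so a large fall from that level needn't mean a shortage. If this cassette raised expression 2.5-fold, a 70% drop would leave three quarters of the parental amount.

That could well be true of this line, but it only misleads someone making a claim about normal protein levels. The record asks whether the signal falls on treatment. Both halves of a split culture start from the same level, and no parental value could change whether one ends up below the other.

So I'll book six cultures, as three independent pairs with and without glucosamine. I'll harvest each pair at matched stages, normalise HA to aldolase, and enter the reduction relative to the untreated tagged line.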